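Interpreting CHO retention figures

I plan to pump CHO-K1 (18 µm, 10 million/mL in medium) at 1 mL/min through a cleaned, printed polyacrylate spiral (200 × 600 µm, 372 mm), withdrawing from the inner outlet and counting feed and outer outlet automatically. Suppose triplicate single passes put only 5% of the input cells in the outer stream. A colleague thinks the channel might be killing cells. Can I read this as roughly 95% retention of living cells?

The figure is obtained by difference, so any cell that fails to reach the outer stream is credited as retained, whether it settled, stuck, burst or left by the inner outlet.

The first place to lose cells is the feed. Cells of this size settle at roughly 0.5 mm/min, so an unmixed syringe can deliver fewer than were counted. However, even a 20% shortfall would only change the escaping fraction from 5% to about 6%, although it would reduce the total recovered. The spiral itself offers little room for loss. It holds about 45 µL, while roughly 30 µL of packed cells enter each minute, so substantial trapping would soon block it.

The next possibility is that cells die in transit. The mean velocity is about 0.14 m/s, the passage takes under 3 seconds, and wall shear stress is roughly 4–5 Pa. Acute damage to suspended CHO cells generally requires stresses tens of times higher or more, and the narrowest dimension is eleven cell diameters, so nothing is squeezed. Seconds of contact with cleaned polymer also give little opportunity for leachates to cause immediate or delayed harm. Selective destruction of cells bound for the outer outlet is less plausible still.

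At the counter, the 5% must represent cell numbers, meaning concentration multiplied by collected volume, since withdrawal sets the flow split. Stated as a share of input cells, it already does.

Yes, the result can reasonably be read as roughly 95% single-pass retention of living cells, assuming a healthy, mixed feed, and killing by the channel is unlikely. A count with trypan blue on the inner stream would confirm recovery and viability directly. The figure applies to this density, flow rate and split, and does not establish performance over days of recirculation.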